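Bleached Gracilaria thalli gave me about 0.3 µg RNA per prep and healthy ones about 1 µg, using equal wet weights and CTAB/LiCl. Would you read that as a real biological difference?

Not yet. Bleached tissue could well contain less RNA, but at these low yields CTAB/LiCl can turn a modest difference into a threefold one. I'd separate three explanations:

1. There is less living tissue per gram. Bleached thalli may contain more dead cells, wall or water. Compare dry to wet weight ratios on matched pieces, and check viability with Evans blue.
2. Recovery differs. LiCl precipitates dilute or fragmented RNA inefficiently, and agar can trap it. Even your healthy yield may be mostly limited by the method, as agar producers often give several times more with quick guanidine lysis and a silica column. Re-extract both groups that way, for example with a standard plant RNA kit. Split each lysate and add a known amount of clean RNA, say 1 µg, to one half. If less of that spike comes back from bleached samples, recovery is contributing to the gap.
3. Living cells really contain less RNA. This is plausible because nitrogen starvation and other stresses can deplete ribosomes along with pigments. Lower RNA per unit DNA, measured in the same lysate before purification, would support it.

Start with the re-extraction and spike test, quantify by Qubit after DNase, and check integrity, since smearing only in bleached samples suggests dying tissue. If recovery is similar and the gap persists per dry weight across five or six independent thalli per group, I'd believe it and report it as lower extractable RNA.

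For expression work, use equal RNA inputs and check that your reference genes stay stable with bleaching.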